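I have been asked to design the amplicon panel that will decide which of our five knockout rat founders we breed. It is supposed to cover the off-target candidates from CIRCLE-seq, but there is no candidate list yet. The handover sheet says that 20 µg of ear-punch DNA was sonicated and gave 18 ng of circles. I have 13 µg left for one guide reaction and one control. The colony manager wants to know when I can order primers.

I should remake the circles using enzymatic fragmentation before ordering primers or requesting more punches. My panel can only test sites that the library finds, so a sparse library could let me approve a founder carrying an unwanted edit.

At the recorded recovery of 0.09%, two 250 ng reactions would demand over 550 µg. However, that figure belongs to the sonicated preparation. Enzymes may return several percent, perhaps because the ends they leave ligate better. Support for that gain is limited, so I need my own measurement.

I will move the DNA into EDTA-free buffer, find the digestion time that gives 300 bp on similarly extracted spare DNA, and take 4 µg through circularization and removal of linear DNA. Circle mass divided by input gives my recovery, and 500 ng divided by recovery gives my total requirement. Anything above roughly 4% makes 13 µg enough. Below that, I will ask for tissue.

Once sequencing puts the intended target near the top, with a consensus matching the guide and PAM, I can design the panel and compare the founders with wild-type rats.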